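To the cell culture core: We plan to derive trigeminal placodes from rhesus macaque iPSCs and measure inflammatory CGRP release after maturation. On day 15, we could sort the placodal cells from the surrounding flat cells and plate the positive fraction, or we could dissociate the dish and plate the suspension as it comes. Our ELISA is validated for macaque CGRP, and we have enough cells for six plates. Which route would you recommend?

Thanks for asking. Antibody cross-reactivity is the usual concern with a new species, but your ELISA validation covers that.

What gives me pause is that one route removes a whole population while the cells you want are still developing. Neighbouring cells can help to maintain each other's identity, and enrichment takes away any such influence along with the apparent contaminants.

In human iPSC cultures, trigeminal placodes picked away from the flat cells lose CGRP and become non-peptidergic, probably because those cells supply a fate signal. Nobody has identified it. Your sorter would make much the same separation, so I suspect it would reduce release, which you might mistake for a species difference. That is an inference for both sorting and macaque cells, and it needs checking.

I recommend the second route, since in the human system it is replating the entire culture that gives neurons responsive to inflammatory soup. Dissociate everything gently with Accutase and seed 200,000 total cells/cm² on Matrigel, in maturation medium containing 2 µM forskolin. Treat these human conditions as a starting point. Give one plate to sorted cells from the same batch, matching density and medium. At maturity, compare CGRP staining among neurons and soup-evoked release over vehicle. If the dependence carries over, the unsorted wells should do better on both.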